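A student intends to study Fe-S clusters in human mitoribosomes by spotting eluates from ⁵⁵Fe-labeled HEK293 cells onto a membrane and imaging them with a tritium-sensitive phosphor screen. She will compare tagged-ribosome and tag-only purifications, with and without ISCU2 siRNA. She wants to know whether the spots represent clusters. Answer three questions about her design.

**What produces a spot?** Any recovered ⁵⁵Fe does. ISCU2 depletion causes iron accumulation, so spots may intensify even when the ribosome normally carries clusters.

**How can she tell whether this affects her?** Laboratories report different outcomes, so she should quantify lysates and eluates with and without knockdown. Undiminished spots with increased lysate iron or background settle nothing.

**What should she do then?** She should deplete the cluster-ligating subunits mS25 and bS18m and confirm comparable cellular ⁵⁵Fe. If the spots fade toward tag-only intensity, she should attribute the iron to the particle.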